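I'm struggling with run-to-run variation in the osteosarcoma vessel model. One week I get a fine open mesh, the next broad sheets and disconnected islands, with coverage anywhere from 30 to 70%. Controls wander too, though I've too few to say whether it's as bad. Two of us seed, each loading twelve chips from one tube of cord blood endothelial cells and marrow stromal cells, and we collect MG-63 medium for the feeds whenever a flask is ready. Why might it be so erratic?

My best bet is that the cell and gel mix changes while you load. Over twelve chips, cells settle and, if you use fibrin, any thrombin in the tube starts it clotting. Crowded endothelial cells tend to form sheets, while sparse ones leave islands. Keep the suspension cold, resuspend before every draw, and combine with gel for only one or two chips at a time. Agree on counting, cell ratio and timing between you.

Next is the MG-63 medium, since flask density and collection time change both secreted factors and nutrient depletion. It can't explain wandering controls, but could add to the spread. Condition a fixed volume for 24 hours at 70 to 80% confluence, then spin, pool and freeze single-use aliquots. Blend at a fixed ratio, starting at one part conditioned to two parts fresh, with final supplement concentrations constant. Half or more can keep vessels sprouting and widening until they perfuse poorly. The limit may differ for MG-63, so try a lower fraction too and choose one that changes vessel shape while perfusing reliably.

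Third is the cells themselves. Stick to one donor and a narrow passage range for each type, harvested before confluence.

To tell these apart, plot your existing coverage against loading order, operator and week. A trend with order suggests settling or clotting, an operator offset suggests technique, and whole weeks shifting suggests medium or cells. Next run, both seed from one preparation, alternating six controls and six treated chips each. If weeks still differ with pooled medium, thaw fresh vials for each run and check your gel lot.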